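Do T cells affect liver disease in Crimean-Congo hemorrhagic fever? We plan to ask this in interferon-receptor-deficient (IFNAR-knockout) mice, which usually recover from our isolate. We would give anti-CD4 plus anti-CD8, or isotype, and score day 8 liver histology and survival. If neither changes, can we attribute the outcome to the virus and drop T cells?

Not from those groups. With at least one such isolate, these mice mostly die when either subset is removed, but do better when both are. Your comparison could therefore miss two subsets that each matter. Reports from different labs are mixed, so test your system by including CD4-only and CD8-only depletions in the same cohort, with sex and total antibody matched. Compare each with isotype. Track weight daily and measure liver viral RNA at three weeks, since day 8 can miss a clearance defect. Run all four arms through day 21.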